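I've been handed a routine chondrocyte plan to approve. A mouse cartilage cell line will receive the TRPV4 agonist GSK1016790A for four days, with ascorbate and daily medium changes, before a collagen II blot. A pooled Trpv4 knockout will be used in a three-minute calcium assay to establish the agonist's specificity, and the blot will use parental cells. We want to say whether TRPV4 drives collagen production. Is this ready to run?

I notice that specificity is tested under one exposure and claimed under another, far longer one. A molecule that needs its target to act immediately may still reach other machinery over days, and a short recording cannot see that happen.

Our knockout would vouch for calcium entry alone. Any collagen made through another route would be booked to TRPV4, inflating its contribution. Knowing that calcium influences matrix production wouldn't exclude this.

The precedent I know is Yoda1, the PIEZO1 agonist. Its slow effects frequently disappear with the channel, but late protein changes can partly remain in a knockout pool with no calcium response. Findings are mixed even there, so for TRPV4 I have only a suspicion. I shouldn't assume either result, which means that collagen needs its own dependence test.

I'll send the plan back with knockout and scrambled-guide cells carried through all four days, at several doses, each with matched vehicle, in at least three independent runs. We'll compare baseline collagen and confirm calcium loss up to the top dose at every passage used. Then we'll compare the log fold changes in collagen, assigning TRPV4 only the share lost in the knockout. If some induction remains, functional cells in the pool could explain it, so we'll repeat in validated null clones before describing it as off-target.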